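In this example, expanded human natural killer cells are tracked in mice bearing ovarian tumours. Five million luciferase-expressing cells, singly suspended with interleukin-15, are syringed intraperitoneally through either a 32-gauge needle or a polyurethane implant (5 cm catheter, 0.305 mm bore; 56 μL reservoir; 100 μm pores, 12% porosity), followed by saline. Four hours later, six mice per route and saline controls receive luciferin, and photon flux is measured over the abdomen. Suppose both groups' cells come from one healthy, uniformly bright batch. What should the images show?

I'll start with what the plumbing does to the cells. Could it shear them? A 32-gauge needle has a bore of roughly 0.1 mm, about a third of the catheter's. Wall shear falls with the cube of diameter, so at equal flow the catheter is roughly 25 times gentler. The pores are about ten cell diameters wide and share the flow, so single cells should pass without damage or sieving.

Could cells stay behind? The catheter holds about 4 μL, making 60 μL with the reservoir, which a saline flush of a few times that volume should largely clear. Brief contact with polyurethane gives these weakly adherent cells little chance to stick. The surface might adsorb some interleukin-15, but healthy cells won't die from that within four hours, and brief saline exposure is harmless.

Then I consider the luciferin and its light. Given at the same dose, route and interval, the substrate should reach both populations, and a small, thin implant should block little light compared with the abdominal wall.

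I expect clear abdominal signal with similar total flux by both routes, and only background in saline controls. The signal may be more concentrated near the implant, but I see no reason for it to deliver appreciably fewer live cells.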